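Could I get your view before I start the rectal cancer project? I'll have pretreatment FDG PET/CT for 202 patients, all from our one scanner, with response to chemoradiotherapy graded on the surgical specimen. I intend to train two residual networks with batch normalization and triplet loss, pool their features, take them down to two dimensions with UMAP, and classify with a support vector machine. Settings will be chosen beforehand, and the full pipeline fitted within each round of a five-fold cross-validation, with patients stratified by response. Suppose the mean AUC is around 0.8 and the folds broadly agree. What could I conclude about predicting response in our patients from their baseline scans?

The obvious worry is capacity. Each round trains networks with perhaps millions of parameters on about 160 patients, so they could memorise them. Triplet loss can fall close to zero, and the many possible triplets add no independent patients. But memorisation would improve the training score without helping on the roughly 40 patients held out. Because your settings are fixed beforehand and everything is refitted within each round, overfitting should lower your measured AUC rather than inflate it.

I'd also consider whether test patients could influence the representation. That would happen if UMAP were fitted to everyone, or if batch normalization used statistics from test batches grouped by response. Your design excludes the first, and ordinary inference with frozen training statistics excludes the second. Held-out patients simply need to pass through the fitted networks and UMAP transform without their labels.

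The remaining limit is the number of outcomes. If roughly a quarter to a half of patients respond, you have 50–100 responders, giving a standard error of about 0.03–0.04 on the overall AUC. The gap between 0.8 and chance is around eight times that, so luck is not a credible explanation. Each fold has only 10–20 responders, so scatter of about 0.07–0.09 between folds would be normal. Their agreement is reassuring, although they share training data and are not five independent confirmations.

You could reasonably conclude that baseline PET/CT carries real predictive information, and that this pipeline should achieve an AUC of about 0.8, roughly 0.72–0.88, in similar future patients on your scanner under the same treatment and grading. That means ranking a responder above a non-responder about four times in five. It would be a sound internal validation. Performance elsewhere, added value over stage and tumour volume, and a threshold safe enough to change treatment would each need separate evidence.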